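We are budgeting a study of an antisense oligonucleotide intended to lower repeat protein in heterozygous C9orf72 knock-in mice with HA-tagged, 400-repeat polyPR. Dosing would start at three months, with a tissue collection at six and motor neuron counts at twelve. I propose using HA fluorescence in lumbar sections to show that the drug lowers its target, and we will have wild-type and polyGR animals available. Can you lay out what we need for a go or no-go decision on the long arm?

First establish that you can measure polyPR in untreated animals, using denatured lysate. In one heterozygous line of this design, the protein is expressed but invisible to HA and PR immunofluorescence at six months. Your treated and vehicle sections could look equally blank whatever the drug does. You might also wrongly abandon a model that loses roughly a fifth of its lumbar motor neurons by twelve months.

1. Before dosing the main cohort, collect untreated carriers at three and six months. Split each cord into unfixed and fixed portions.
2. Homogenize the unfixed tissue in RIPA containing 2% SDS and inhibitors. Sonicate and spin at 13,000g for 20 minutes at room temperature.
3. Run the supernatants at equal total protein in a Meso Scale Discovery sandwich immunoassay. Use anti-PR PR32B3 at 2 µg/ml for capture and detection, wild-type lysate for background, and polyGR lysate for specificity.
4. Dilute carrier lysate into wild-type lysate to check that a reduction would be measurable. The assay detects polyPR at three months, but you need to confirm its range at your six-month endpoint.
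5. Stain the fixed portions with anti-HA 3F10 and PR32B3, each at 1:100. Include wild-type sections, polyGR sections and, preferably, known polyPR aggregates. Correct any stain whose positive control fails. Lysate is not proven to beat staining at the same age, and these pairs let you check.
6. If both readouts are negative, hold dosing while you check transcript, repeat integrity and assay sensitivity. RNA alone cannot stand in for protein.
7. Within the assay's linear range, calculate fractional lowering as 1 − (treated − wild type)/(vehicle − wild type), using group mean signals.

If only lysate is positive, describe polyPR as expressed with unknown localization and make no claims about clearance from particular cells. Keep the model, and base the long-arm decision on lowering in lysate.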